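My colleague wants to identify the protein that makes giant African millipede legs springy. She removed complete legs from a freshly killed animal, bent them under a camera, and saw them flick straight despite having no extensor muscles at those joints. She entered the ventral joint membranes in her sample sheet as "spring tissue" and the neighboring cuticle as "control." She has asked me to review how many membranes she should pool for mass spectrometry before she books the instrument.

The booking should wait, because the videos do not establish that these membranes are springs. A millipede's constricted coxa can apparently keep hemolymph inside a severed leg. Folding the leg loads that fluid, which drives it straight on release. Mass spectrometry would find differences between membrane and cuticle regardless, and she could credit a protein with work done by pressure.

I recommend an afternoon with fresh, relaxed legs in buffered saline. She should film a standard bend, trim away the coxa, and film it again. If fluid is responsible, she can expect a flick to become a creep lasting seconds. Next she should free a single joint by cutting halfway along each adjacent segment, leaving the ends open.

If that joint still flicks open, and stops once its ventral membrane is slit with the dorsal hinge unharmed, her target is justified and a pilot extraction can set the pool size. If it stays folded, the "spring tissue" label should go, and she could screen a stone centipede instead.

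Support for this test is only qualitative, and dissection causes damage. Measuring torque over several angles at known pressures would settle a doubtful outcome.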